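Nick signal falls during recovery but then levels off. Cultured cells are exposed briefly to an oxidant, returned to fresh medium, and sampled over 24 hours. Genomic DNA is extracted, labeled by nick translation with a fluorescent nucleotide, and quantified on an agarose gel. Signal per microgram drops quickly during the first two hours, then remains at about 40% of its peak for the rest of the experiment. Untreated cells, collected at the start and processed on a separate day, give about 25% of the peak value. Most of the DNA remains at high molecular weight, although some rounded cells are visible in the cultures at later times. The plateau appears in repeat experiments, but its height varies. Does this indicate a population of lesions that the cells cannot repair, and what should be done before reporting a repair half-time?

Not on this evidence. The untreated sample was processed on another day, so the gap between 25% and 40% could simply reflect differences in extraction damage or labeling. The variable plateau fits that explanation. The next likeliest cause is DNA cleavage in dying cells, which can contribute substantial signal while most DNA remains large.

Repeat with mock-treated cells at each time point, extracting and labeling everything together with a common reference DNA on each gel. Sample at about 0, 5, 15, 30, 60 and 120 minutes, then 6 and 24 hours, chilling immediately to stop repair. If the plateau matches the controls, it was background. Include a no-polymerase reaction too, since some dye-dUTP stocks contain fluorescent impurities that run with genomic DNA and raise the baseline. If it shows a band, pass all reactions through P30 gel-filtration spin columns before loading.

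If an excess over the mock-treated cells remains, measure viability and caspase activation, analyze floating and attached cells separately, and try a lower dose. An alkaline comet assay will distinguish a few heavily damaged cells from residual breaks across the population. Only the latter would support persistent lesions, although continuing damage could look similar.

Subtract the matched controls and fit a decay with a freely fitted plateau to each of at least three independent experiments. Report the half-time of the declining nick signal with its uncertainty, and give the residual fraction separately.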